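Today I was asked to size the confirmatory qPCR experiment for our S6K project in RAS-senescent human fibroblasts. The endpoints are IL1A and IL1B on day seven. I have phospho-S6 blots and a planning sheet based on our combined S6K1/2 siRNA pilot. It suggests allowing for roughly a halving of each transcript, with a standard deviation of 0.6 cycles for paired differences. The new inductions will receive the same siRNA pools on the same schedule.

My first question is whether the pilot effect applies to the planned treatment. It would not if I were moving from depletion to LY2584702. That compound suppresses phospho-S6 while lowering IL1A and IL1B only slightly, so a knockdown effect would leave a drug experiment underpowered. Here we are repeating the same siRNAs in the same cells with the same endpoints. I can use the pilot estimate in the ordinary way.

1. I convert the expected reduction to cycles. With r = 0.5, δ = −log2(1 − r) is one cycle.

2. I set two-sided α at 0.025 for each of the two genes and aim for 80% power.

3. I calculate the number of pairs as 9.5(s/δ)² + 3. With s = 0.6, that is about 6.4, which rounds up to seven. Pilot estimates are imprecise, so I also try s = 0.7, which gives eight. We can afford eight, and I will fix that number before starting.

4. I split each independent induction between the S6K1/2 pools and a nontargeting control at equal total siRNA concentration. Both halves will be harvested on day seven and processed together.

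5. I confirm depletion by measuring S6K1 and S6K2 themselves, and check that the cells remain arrested. I also check that the reference transcript is stable across treatments.

6. I average the technical wells, calculate ΔCt against the reference, and subtract the control value from the knockdown value within each induction. Each induction contributes one difference per gene.

7. I run a paired t test for each gene and report the mean difference d with its 97.5% confidence interval. The fractional reduction is 1 − 2^(−d), and I convert the interval limits in the same way.

I will schedule eight inductions and keep the halving as our expected effect.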